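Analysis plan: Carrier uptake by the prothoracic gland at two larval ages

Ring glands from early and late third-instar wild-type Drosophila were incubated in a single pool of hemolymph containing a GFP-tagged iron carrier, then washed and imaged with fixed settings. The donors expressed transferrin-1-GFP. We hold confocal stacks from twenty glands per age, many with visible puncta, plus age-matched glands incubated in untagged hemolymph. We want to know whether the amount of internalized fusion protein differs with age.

Imaging can miss an iron source when few tags accompany thousands of iron atoms, as with ferritin, whose tag may also hinder binding. That situation calls for rescuing iron-starved glands. Our carrier is transferrin, with roughly one tag per iron atom, and its fusion visibly enters cells, so we will quantify GFP directly.

Blinded to age, we will outline cell interiors, measure mean intensity, and subtract age-matched untagged background. We will compare ages using Welch's t-test, treating each gland as one replicate, and report the difference in accumulated protein with its confidence interval.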